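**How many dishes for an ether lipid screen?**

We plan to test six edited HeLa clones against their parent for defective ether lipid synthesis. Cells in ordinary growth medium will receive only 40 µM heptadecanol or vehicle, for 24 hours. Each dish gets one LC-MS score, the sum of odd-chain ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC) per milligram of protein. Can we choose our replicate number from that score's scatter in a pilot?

**Best answer**

Naturally occurring odd-chain lipids are the usual objection, but your vehicle dishes let you subtract them.

A subtler question is whether two classes belong in one score. A total hides an effect when one ingredient moves and the other stays put or moves against it. That happens when HeLa cells lacking peroxisomal beta-oxidation receive palmitate: labeled ether PE recovers almost fully, while PC stays flat and even drops in wild type. Such experiments need background-subtracted PE(O-39:7) and PC(O-37:4) reported apart.

You are adding no fatty acid, however. Under those conditions both classes reveal a synthesis defect, so their sum will too.

Go ahead with the pilot. Quantify each class against its own internal standard, subtract the vehicle values, and add the results. Then use the standard deviation between independent experiments, and the smallest defect you care about, to set the number of dishes.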